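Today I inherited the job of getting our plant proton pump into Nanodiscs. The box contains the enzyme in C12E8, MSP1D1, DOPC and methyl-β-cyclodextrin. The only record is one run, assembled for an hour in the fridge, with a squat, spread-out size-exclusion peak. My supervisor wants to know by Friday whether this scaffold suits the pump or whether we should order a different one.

A quick verdict would blame the scaffold for what may be a temperature effect. Cyclodextrin produces sparse, uneven discs from chilled DOPC, fluid though it is, probably by removing detergent faster than lipids move between particles. I won't count on longer refrigeration.

I will give a fresh aliquot 5 minutes at 30 °C, add cyclodextrin mole for mole with detergent, and keep it warm for 10 more minutes before chilling. Since this effect is known from empty discs, I will compare both pump traces and check turnover before judging MSP1D1.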